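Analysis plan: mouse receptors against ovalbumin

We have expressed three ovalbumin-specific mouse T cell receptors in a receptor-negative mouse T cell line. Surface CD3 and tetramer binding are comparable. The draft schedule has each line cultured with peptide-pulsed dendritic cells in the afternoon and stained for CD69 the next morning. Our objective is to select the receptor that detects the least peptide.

The primary endpoint will be moved to CD69 intensity at about 4 hours. By morning, CD69 may have reached a plateau in every line, making receptors even tenfold apart in sensitivity look tied. We will titrate the peptide and report each gap as the weaker receptor's required dose divided by the stronger receptor's dose for an equal response. Because support for this timing is limited, we will first sample these mouse cells at 2, 4, 6 and 20 hours, then fix the harvest where the strongest line exceeds background and is still rising.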